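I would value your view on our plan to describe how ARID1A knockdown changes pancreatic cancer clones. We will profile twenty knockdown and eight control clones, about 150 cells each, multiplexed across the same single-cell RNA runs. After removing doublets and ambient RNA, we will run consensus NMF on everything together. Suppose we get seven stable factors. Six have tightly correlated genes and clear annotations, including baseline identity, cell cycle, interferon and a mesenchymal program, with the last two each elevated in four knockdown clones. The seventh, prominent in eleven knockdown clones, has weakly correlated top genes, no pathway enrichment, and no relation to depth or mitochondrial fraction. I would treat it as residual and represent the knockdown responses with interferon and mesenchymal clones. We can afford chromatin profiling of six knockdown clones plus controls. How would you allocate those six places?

Interferon and mesenchymal clones together account for at most eight of your twenty knockdowns, while the seventh factor appears in eleven. Calling it residual would set aside your most common pattern, so the allocation depends on whether there is a good reason to think it is noise.

The usual technical explanations fit poorly. The clones share runs, doublets and ambient RNA have been removed, and the factor follows neither depth nor mitochondrial fraction. NMF can produce a spare factor when asked for too many, but a spare factor has little reason both to recur across restarts and to concentrate in particular clones. A quirk of one founder cell would not readily explain eleven, either.

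That leaves weak correlation and missing annotation as the case against it. What would losing a chromatin remodeller subunit look like? ARID1A helps maintain accessibility at many enhancers serving unrelated genes. Its loss could loosen control of a broad set of loci, with each cell misexpressing a different handful. Those genes would correlate weakly, especially in sparse counts, and belong to no common pathway, yet their summed signal could reliably mark a clone. Your criteria favour coordinated programs and would discard exactly this kind of response. You could then spend the whole chromatin budget on two minority states, possibly secondary ones, and miss the change closest to ARID1A itself.

I cannot tell from expression alone that this is the mechanism, and you have not said how the controls score. Before sending samples, compare factor seven usage between knockdowns and controls in your existing data, treating each clone as one observation. If it is equally common in controls, it loses its claim to these places.

Provided it is enriched in knockdowns, as I think likely, I would give four places to clones high in factor seven and low in the other two responses, one to an interferon clone and one to a mesenchymal clone. Those last two will be only descriptive, which I would accept to get replication of the majority response.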